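Thirty minutes at 35 °C switches on an engineered gene that starts DNA replication almost together across fruit fly salivary gland nuclei. At 37 °C the start is late and ragged, probably because cells recover unevenly from the heat.

Spinning blood clears platelets that inflate measurements of the lipid sphingosine 1-phosphate. Longer, harder spins raise the reading slightly again, possibly because squeezed red cells leak it. In both cases, the best result lies between too little treatment and too much.

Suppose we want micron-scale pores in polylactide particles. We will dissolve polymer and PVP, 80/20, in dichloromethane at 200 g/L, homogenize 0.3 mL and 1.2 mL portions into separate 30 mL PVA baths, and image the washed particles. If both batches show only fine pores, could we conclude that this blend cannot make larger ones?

We could not, because two settings can straddle an optimum. Oil fraction corresponds to temperature or spin, and these batches, at 1% and 4%, might fail for opposite reasons. We could discard a usable blend.

In the related polymer PLGA, at 80/20, pores are submicron at 1%, micron-scale at 2–2.5%, and small or absent from 3%. That window lies above dichloromethane's saturation in water, roughly 1–1.5%. Fast hardening may freeze PVP domains while tiny, and slow hardening may let PVP escape. For polylactide, a window is only a suspicion, so test it:

1. Emulsify 0.45, 0.6, 0.75 and 0.9 mL in separate 30 mL baths.
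2. Keep composition, mixing and evaporation identical.
3. Confirm PVP removal by FTIR.
4. Measure pores on several particles per batch by SEM before judging the blend.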